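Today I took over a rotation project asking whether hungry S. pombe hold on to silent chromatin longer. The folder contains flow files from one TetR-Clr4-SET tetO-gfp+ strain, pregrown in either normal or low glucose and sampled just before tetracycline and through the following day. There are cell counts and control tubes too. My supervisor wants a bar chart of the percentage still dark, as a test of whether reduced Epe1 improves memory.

Those bars mean memory only if both cultures began equally silenced, and I doubt they did. Low glucose and git3Δ strengthen native boundary silencing but weaken it at tetO-gfp+, so neither stands in for epe1Δ. Support for this is slim, so I will overlay our pretreatment histograms and controls first. If they match, I can plot final over initial off fraction against doublings, since slow growth exaggerates persistence. If low glucose starts brighter, no division will make the chromatin equivalent. My figure will then show impaired starting silencing, and inheritance will remain an open question.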